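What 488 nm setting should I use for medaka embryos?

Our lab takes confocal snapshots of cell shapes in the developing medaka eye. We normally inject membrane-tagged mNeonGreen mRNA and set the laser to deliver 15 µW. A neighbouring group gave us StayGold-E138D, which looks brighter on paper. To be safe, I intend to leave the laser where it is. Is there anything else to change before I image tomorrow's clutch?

Leaving it unchanged could still cost you half your signal. Paper brightness describes purified protein, whereas your image also depends on how much working protein the embryo accumulates. With codon-optimised membrane reporters in day-old zebrafish, E138D needs about twice the power of mNeonGreen, mBaoJin needs an increase as well, and mStayGold needs the same. People should choose them for photostability.

Try 30 µW first, but medaka may differ, so get your own number. Match the tag and codon optimisation of both greens, and inject each together with mScarlet3 carrying that tag, about 40 pg per mRNA. Photograph three fields in roughly 20 embryos per group with fixed settings. Remove each channel's laser-off background, take green over red, and average per embryo. The red cancels differences in injection.

Your power is then 15 µW × (mean mNeonGreen ratio ÷ mean E138D ratio), provided you stay below saturation. Check that it brings back your familiar raw intensities. Don't hold back for fear of bleaching, which is a minor concern for snapshots of such a stable protein.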